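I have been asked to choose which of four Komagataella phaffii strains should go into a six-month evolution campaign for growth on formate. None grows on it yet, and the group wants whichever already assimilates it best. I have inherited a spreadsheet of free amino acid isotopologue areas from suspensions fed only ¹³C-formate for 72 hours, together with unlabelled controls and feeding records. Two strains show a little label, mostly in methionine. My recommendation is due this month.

Ordinarily I would rank the strains by final enrichment, but at 72 hours that could reward whichever loses label slowest. With just one NADH per formate oxidised, these cells probably starve, and carbon from old biomass then dilutes their free pools despite the top-ups. Methionine tends to hold its label when others fade, so my apparent negatives may have assimilated well earlier.

First I'll work through the feeding records. For each interval, I need the post-feed concentration minus the next residual concentration, divided by hours and cell density. A slowdown would deepen my doubts, though it cannot recover the missing enrichment.

The decision really needs a repeat harvested around 24 hours, or earlier if consumption collapses. I'll pregrow all four on glycerol and include replicates and unlabelled partners. Then I'll compare control M+0 fraction minus labelled-culture M+0 fraction, starting with serine and methionine, and disregard differences within analytical error or replicate spread.

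One day is only a thinly supported guide, and strains may differ. I'll add 2-hour and 72-hour samples before rejecting any candidate.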